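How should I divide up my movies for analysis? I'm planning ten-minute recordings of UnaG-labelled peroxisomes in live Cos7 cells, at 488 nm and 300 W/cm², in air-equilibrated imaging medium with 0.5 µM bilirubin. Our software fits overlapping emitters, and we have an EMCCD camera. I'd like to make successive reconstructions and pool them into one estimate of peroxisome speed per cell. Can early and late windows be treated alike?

People will warn you about overlapping spots, but your software is built for those. The harder issue is that pooling assumes a steady specimen, and yours sits under intense light in equilibrium with air. In such conditions oxidation can end a fluorophore's emission early, and its by-products probably build up damage in the cell. The data can then be weak from the start and increasingly unrepresentative.

For you, the oxidation of UnaG's bilirubin means many undetected molecules in every window. Prolonged exposure also freezes unprotected cells, so late windows could pull the average speed down. They may even look the sharpest, because nothing is moving. No choice of window length repairs that.

Change the medium first, by adding an oxygen scavenger along with the bilirubin. It sounds wrong for live cells and a label that switches by oxidation, but blinking lasts beyond fifteen minutes, off-switching slows about fivefold, and events deliver more photons. Cos7 cells also survive over three hours after a dose like yours, although that doesn't prove normal transport.

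Start with phenol-red-free, high-glucose DMEM, 2% glucose and 75 mM HEPES at pH 8. Right before recording, put in 560 µg/mL glucose oxidase, 400 µg/mL catalase and your bilirubin. Expect counts to drop to about half and level off, so size your windows for that plateau. Then plot speed against time, and pool only the stretch where it holds steady.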